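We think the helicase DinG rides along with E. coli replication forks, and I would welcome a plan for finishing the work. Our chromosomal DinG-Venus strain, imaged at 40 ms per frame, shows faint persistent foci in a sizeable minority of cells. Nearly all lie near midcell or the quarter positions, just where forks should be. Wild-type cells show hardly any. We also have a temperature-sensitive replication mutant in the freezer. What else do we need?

Your most important missing strain is Venus alone, made by removing the dinG coding sequence from the fusion while preserving its expression signals. Such a control can show persistent foci in nearly a third of cells despite a blank wild type. Not every laboratory sees this, so test it on your microscope.

Location adds little, because background foci also avoid the poles. Divide the combined length of your position windows by nucleoid length to get the chance expectation, which may be most foci.

After comparing brightness and growth, count stable foci separately from transient ones in repeated experiments. DinG-Venus must beat Venus alone by more than a few points of replicate scatter.

It must also beat its own score without replication. Use washed stationary-phase cells in salts, checked for absence of growth. I would leave the mutant frozen, since 42°C can itself reduce foci.

Calibrate with tagged HolA, HolD and DnaX. If only the three- or four-copy subunits clear background, a negative DinG result still allows fewer copies, brief visits or binding at a minority of forks.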